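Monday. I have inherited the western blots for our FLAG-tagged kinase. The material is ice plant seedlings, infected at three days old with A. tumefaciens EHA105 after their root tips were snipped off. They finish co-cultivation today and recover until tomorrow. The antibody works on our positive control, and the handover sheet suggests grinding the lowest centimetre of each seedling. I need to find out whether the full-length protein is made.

That centimetre is presumably meant to catch the cut, but the wound does not tell me where expression occurs. Snipping makes more seedlings express, yet this strain expresses mainly in their cotyledons, and roots show no GUS staining. A blank root lane would say little about our kinase, and grinding everything would probably weaken the band. Tomorrow I will pool cotyledons alone, blot them dry and freeze them at once. The evidence is thin, so I will also infect a batch with intron-containing GUS and see which organs turn blue.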